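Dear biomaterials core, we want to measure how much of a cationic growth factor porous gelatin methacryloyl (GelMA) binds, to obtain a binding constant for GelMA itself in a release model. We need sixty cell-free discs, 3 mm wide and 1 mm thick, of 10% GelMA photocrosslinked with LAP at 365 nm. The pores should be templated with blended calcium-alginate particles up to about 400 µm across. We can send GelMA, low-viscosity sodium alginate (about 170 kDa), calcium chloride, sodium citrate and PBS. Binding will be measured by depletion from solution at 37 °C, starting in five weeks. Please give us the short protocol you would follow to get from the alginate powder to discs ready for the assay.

Your assay measures growth factor disappearing from solution, so anything in the disc that captures it will be credited to GelMA. Alginate is densely negatively charged and your protein is cationic, which makes leftover template the main concern.

Citrate removes the calcium and liquefies the particles, but it does not shorten the chains. At 170 kDa, these are likely to escape slowly from pores enclosed by 10% GelMA, although results on this differ between labs. The discs could look properly porous and still hold enough alginate to inflate the apparent binding. Longer washing is an unreliable remedy, so we would cut the chains with alginate lyase, the one reagent you need to add.

The other risks are smaller. Citrate, calcium and LAP products should wash out readily. A 1 mm layer should cure adequately at 365 nm, and low-binding tubes should limit losses to plastic.

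Dissolve the alginate at 2% in water, drip it into 100 mM calcium chloride, and harden for an hour. Blend, sieve below 400 µm, rinse with water and drain. Mix the particles at about 30% by volume into warm GelMA solution, with 10% GelMA and 0.1% LAP in the liquid phase. Use saline here, since phosphate precipitates calcium. Cast between plates with 1 mm spacers, cure at your usual dose, and punch about eighty 3 mm discs.

Rock the discs in 55 mM citrate for a day with three changes, then rinse in PBS. Digest with low-protease alginate lyase, starting at about 5 units per ml, for 48 hours at 37 °C with one renewal. Wash for two days in PBS containing 1 M sodium chloride to release fragments and enzyme, then for three days in assay buffer. Dry and weigh spares to obtain GelMA mass.

We would follow this route with one release check, a uronic acid assay on fully digested spare discs against alginate-free GelMA. Residual alginate carboxylates should be negligible beside GelMA's own. We are fairly confident it will work, and five weeks allows another digestion if needed.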